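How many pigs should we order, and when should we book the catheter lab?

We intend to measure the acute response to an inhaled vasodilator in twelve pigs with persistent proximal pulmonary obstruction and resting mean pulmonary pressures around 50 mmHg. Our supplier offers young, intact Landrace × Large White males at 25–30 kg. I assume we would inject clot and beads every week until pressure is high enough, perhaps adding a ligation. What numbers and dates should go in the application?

Order sixteen, and book drug testing six weeks after the first embolization. Both answers depend on changing your induction to long silk suture alone. Clot tends to lyse, beads block small vessels, and ligation adds surgery you don't need. In pigs like yours, silk forms plugs with fibrin in the large arteries. Four weeks after the final session they are still obstructed, and mean pulmonary artery pressure (mPAP) is roughly 50 mmHg.

1. Prepare size 0 silk in 15 cm lengths, allowing 15–30 for each pig at each session.
2. Ventilate the anesthetized pig on room air, keeping carbon dioxide normal. Monitor mPAP, systemic pressure and cardiac output.
3. Send one strand at a time through a pulmonary artery sheath, using saline from a 10 mL syringe.
4. Embolize the left lung on day 0, the right on day 7 and the left again on day 14. Keep silk out of the right cranial lobe artery.
5. Finish when mPAP exceeds 40 mmHg on day 0, 45 on day 7 or 50 on day 14. Finish sooner if output drops, mean systemic pressure goes below 60 mmHg or the angiogram shows complete occlusion.
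6. Test the vasodilator on day 42. Persistence after that is unproven, so protect that booking.

About a quarter of the animals may die during induction even with those limits. That gives 12 ÷ 0.75 = 16 pigs for an expected twelve survivors, so request a few reserves if twelve is a strict minimum.

Run two or three animals ahead of the rest. Log their strand counts, and take angiograms and mPAP before and after every session and on day 42. Once you see lasting proximal occlusion and resting pressure climbing toward 50 mmHg, bring in the remaining pigs on the same schedule.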